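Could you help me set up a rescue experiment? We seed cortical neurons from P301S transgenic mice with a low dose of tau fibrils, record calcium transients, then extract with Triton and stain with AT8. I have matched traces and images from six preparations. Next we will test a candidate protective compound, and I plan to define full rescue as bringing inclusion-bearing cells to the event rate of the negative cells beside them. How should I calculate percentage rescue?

Your benchmark for full rescue comes from cells judged negative after Triton, which can remove widespread, seed-induced AT8 staining. They may be impaired too. Compare them with unseeded P301S cultures, and use the unseeded rate as your target: rescue = 100 × (treated − vehicle)/(unseeded − vehicle), provided seeding causes a deficit.

Findings vary between labs, so first stain seeded and unseeded coverslips without extraction. If AT8 separates them, classify that way, scoring diffuse or punctate early pathology separately. If both are bright, use MC1, pFTAA or extraction and omit that class.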